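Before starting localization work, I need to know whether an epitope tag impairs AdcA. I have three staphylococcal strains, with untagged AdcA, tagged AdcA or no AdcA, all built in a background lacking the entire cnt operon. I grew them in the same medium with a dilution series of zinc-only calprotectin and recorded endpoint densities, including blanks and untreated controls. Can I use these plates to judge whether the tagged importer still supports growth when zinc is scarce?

Yes, those plates suit your question. The zinc-only variant can mislead when someone measures AdcA's importance in cells that also use a broad-spectrum metallophore. The manganese and iron it leaves unbound seem to weaken that second route, shifting the burden onto AdcA. All your strains lack cnt, so that shift cannot occur, and you can make the standard comparison.

1. Correct every reading for its blank, then express each treated culture as a fraction, R, of the same strain's untreated density.
2. Find the doses at which the untagged strain still grows well and the strain without AdcA does poorly. Those doses are where the assay reports on importer function.
3. At each of them, calculate 1 − R(tagged)/R(untagged), with a confidence interval from independent cultures.

Values close to zero with narrow intervals mean that the tag has little effect on growth under these conditions. A tagged strain that approaches the deletion has lost much of its AdcA function. State the background and the variant in your methods, and proceed to localization if the tag passes.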